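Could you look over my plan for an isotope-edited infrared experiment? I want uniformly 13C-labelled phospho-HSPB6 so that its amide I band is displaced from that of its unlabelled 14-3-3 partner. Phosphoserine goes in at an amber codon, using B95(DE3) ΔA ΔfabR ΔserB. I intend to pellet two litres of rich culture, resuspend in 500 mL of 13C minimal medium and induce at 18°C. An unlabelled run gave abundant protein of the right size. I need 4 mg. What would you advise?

Grow the culture from a small inoculum directly in complete 13C medium, induce at low density and express at 37°C. Your host has no RF1, which lets near-cognate tRNAs substitute normal residues at the amber site. With the resuspension approach, as little as 10% of that abundant protein may carry phosphate. Every chain would contribute to the labelled amide band, so you could end up mainly observing unbound protein.

1. **Prepare the starter.** Pool roughly ten newly cotransformed colonies in 25 mL of buffered, non-inducing medium rich in glucose. Keep antibiotics moderate, for example ampicillin at 50 µg/mL and chloramphenicol at 14 µg/mL. Aim for OD600 3–8 after a night at 37°C.
2. **Pilot without isotope.** Add 1 mL of starter to each 100 mL of Celtone complete in 500 mL baffled flasks. This also covers the strain's serine requirement. Incubate at 37°C and 200 rpm, with no pelleting, and add IPTG to 1 mM at OD600 0.6–0.8.
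3. **Compare conditions.** Hold flasks at 37, 30 and 25°C, collecting cells after several hours and again the following day.
4. **Measure fidelity.** Load purified protein next to unmodified HSPB6 on a Phos-tag gel. Calculate f = shifted intensity / (shifted + unshifted intensity). Rank by f before yield, accepting a cooler temperature only if solubility demands it. An f of 0.8–0.9 is a sensible hope, but support for that figure is limited, so trust your own gel.
5. **Size and run the labelled culture.** Litres required = 4 mg / (purified mg per litre × f × recovery from further separation). Budget for complete labelled medium throughout.
6. **Verify the product.** Repeat the gel and obtain a mass spectrum, allowing for the label. A species 80 Da lighter suggests dephosphorylation, whereas a substitution such as glutamine indicates misreading. Try ion exchange if the residual 10–20% would distort your infrared analysis.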